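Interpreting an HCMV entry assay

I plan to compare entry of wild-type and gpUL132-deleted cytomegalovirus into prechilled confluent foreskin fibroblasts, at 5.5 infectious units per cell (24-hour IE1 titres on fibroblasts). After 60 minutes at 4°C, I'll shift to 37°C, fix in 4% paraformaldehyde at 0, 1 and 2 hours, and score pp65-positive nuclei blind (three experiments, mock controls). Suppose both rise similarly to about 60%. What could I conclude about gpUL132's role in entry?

The comparison depends on what was made equal. An IE1 titre counts only virus that has already attached to a fibroblast, entered, reached the nucleus and expressed a gene. Matching inocula by that titre therefore adjusts for the very step being tested. If mutant particles entered ten times less often, their titre per particle would be ten times lower, and ten times as many would be added. Both inocula would then deliver similar numbers of successful entries.

This compensation needs no unusually large defect, since it operates in proportion to whatever defect exists. It is also plausible here, because deleting an envelope glycoprotein can alter particle composition and infectivity. A pronounced delay could still show up, as the titration allows 24 hours and the assay only two, but a lower probability of entry would largely cancel.

The pp65 readout adds a second difference between the stocks. Dense bodies and other noninfectious particles also deliver pp65, and their abundance and pp65 content need not match between mutant and wild type. A larger mutant particle dose could thus contribute nuclear signal that the titre never counted. Scoring nuclei as positive or negative further hides differences in the amount delivered to each cell.

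The similar rise to 60% would show that gpUL132 is not absolutely required for fibroblast entry, and that equal infectious doses deliver pp65 with broadly similar timing. It would not show that entry efficiency is normal, because a substantial defect per particle could give the same curves. To test that, measure DNase-resistant genomes per infectious unit in each stock, then compare gradient-purified virions at equal genome numbers over several lower doses. Measuring bound genomes after the cold incubation and washing, followed by internalised genomes and nuclear pp65 after warming, would help separate attachment from entry and from later defects.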